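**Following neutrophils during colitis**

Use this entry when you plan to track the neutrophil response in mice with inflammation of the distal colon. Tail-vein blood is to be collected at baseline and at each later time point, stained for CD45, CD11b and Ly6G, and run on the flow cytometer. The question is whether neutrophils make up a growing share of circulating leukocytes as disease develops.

A hasty Ly6G result from colon tissue would mistake epithelium for infiltration, because mouse distal colonocytes express Ly6G even in health. That error requires colonocytes in the sample. Tail-vein blood contains none, so the standard Ly6G gate is correct here.

1. Collect blood into EDTA, because clots trap leukocytes and block the instrument.
2. Block Fc receptors to limit nonspecific binding, then add the three antibodies and keep the tubes cold and dark to preserve the cells and dyes.
3. Lyse the red cells and wash, since erythrocytes would otherwise swamp the leukocyte events.
4. Gate single, live, CD45-positive cells, because these provide the leukocyte total.
5. Within that gate, select cells positive for both CD11b and Ly6G, since this combination identifies neutrophils in mouse blood.
6. Divide that count by the leukocyte total and multiply by 100, so that samples with different event counts can be compared.

Plot each mouse against its own baseline, and report a rise in this percentage as an increased share of circulating neutrophils.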